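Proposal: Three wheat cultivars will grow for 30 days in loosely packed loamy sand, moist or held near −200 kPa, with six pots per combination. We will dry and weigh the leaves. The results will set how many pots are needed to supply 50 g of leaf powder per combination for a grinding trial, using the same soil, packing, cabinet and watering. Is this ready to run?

Review: Withholding water changes soil in more ways than one, and a treatment with bundled effects invites crediting the wrong one. Even loose loamy sand can firm up from 0.3 to around 1 MPa at this dryness, and wheat is stunted at 0.75 MPa however well it is watered. Your cultivars may well differ mainly through root impedance.

That becomes an error only if someone attributes the loss to water shortage, or carries the figures over to different conditions. You are asking how much leaf a pot yields, and will then repeat the identical regime. Any hardening will recur in the production run, so it belongs in the estimate.

Run it as written. Randomise the pots, divide 50 g by the mean leaf dry mass per pot for each combination, and round up with your normal allowance for variation and handling losses.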